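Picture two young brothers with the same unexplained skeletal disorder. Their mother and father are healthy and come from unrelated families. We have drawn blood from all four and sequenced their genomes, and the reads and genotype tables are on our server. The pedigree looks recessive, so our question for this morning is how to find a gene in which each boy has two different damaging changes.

You will want to demand one variant from Mom and one from Dad. But if the software overlooks Dad's allele, as it can beside a repeat, your answer vanishes without a trace. So begin with the boys. Across all genes, ask where they share at least two rare heterozygous coding or splice-region variants. Only then consult the parents, to work out phase and order your candidates. And when both boys have something that neither parent supposedly carries? Keep it until you have seen the parents' reads. The allele may be sitting there, uncalled.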